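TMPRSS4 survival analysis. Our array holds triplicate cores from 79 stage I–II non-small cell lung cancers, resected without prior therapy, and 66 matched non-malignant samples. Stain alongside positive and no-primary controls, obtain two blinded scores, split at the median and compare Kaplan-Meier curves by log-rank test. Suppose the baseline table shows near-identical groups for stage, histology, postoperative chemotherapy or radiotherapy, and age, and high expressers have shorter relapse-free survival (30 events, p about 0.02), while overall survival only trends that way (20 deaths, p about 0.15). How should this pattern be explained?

High TMPRSS4 expression is associated with earlier relapse in this cohort, and overall survival is most likely inconclusive because there have been too few deaths.

Log-rank power depends on the number of events. With equal groups, these p values imply hazard ratios of roughly 2.3 for relapse and 1.9 for death, so the endpoints broadly agree. Detecting a twofold hazard with 80% power takes roughly 65 events, and 20 deaths give only about a one-in-three chance. Deaths also lag behind relapses and include unrelated causes.

Postoperative chemotherapy or radiotherapy affects outcome, but to create this association it would have to be unevenly distributed between high and low expressers. It is nearly identical in the two groups, as are stage, histology and age. Nor could it have altered staining, because the tissue was removed first. Treatment is therefore not a credible explanation.

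We will report TMPRSS4 as a candidate prognostic marker for relapse, with a concordant but non-significant overall survival trend, giving hazard ratios and confidence intervals for both.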